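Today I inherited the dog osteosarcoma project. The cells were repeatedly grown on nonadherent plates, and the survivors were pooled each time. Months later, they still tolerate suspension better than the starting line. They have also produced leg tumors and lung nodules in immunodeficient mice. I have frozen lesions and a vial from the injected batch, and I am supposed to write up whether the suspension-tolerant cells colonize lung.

I cannot infer purity from lasting tolerance. Plenty of ordinary cells could remain in that pool, and they could have made virtually every nodule. I need a heritable marker, so I will compare the parental and selected cultures for DNA content and copy number. Then I will measure the selected population's share in the saved vial and among canine cells in each lesion, using a species-specific check to exclude mouse cells. A second marker will confirm ancestry. Until I have that comparison, I can write only that the mixed culture colonized lung.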